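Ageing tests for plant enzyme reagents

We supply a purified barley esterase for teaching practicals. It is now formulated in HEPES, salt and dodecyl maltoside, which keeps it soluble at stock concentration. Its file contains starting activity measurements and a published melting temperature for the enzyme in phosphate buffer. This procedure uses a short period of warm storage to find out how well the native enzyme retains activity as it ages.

Choose the incubation temperature from a melting curve measured in the final formulation. Subtracting a few degrees from a published value can leave you far too warm. The wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, for instance, melts around 49 °C without detergent but around 37 °C in 0.75% CHAPS, where it needs a hold near 25 °C. CHAPS is only the probable cause, and detergents can also raise melting temperatures, so the esterase needs its own measurement.

1. Trace any borrowed melting temperature (Tm) to its construct and buffer. Our filed value lacks the detergent and cannot set the hold.

2. Scan tryptophan fluorescence from 20 to 95 °C in the full formulation. Include a detergent-free control, dilute enough to stay soluble, to isolate the detergent's effect.

3. Plot barycentric mean wavelength, the intensity-weighted average of the emission wavelengths. Read Tm at the steepest point of the first transition. Mark the departure from baseline too, since unfolding starts before the midpoint.

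4. Start 10–12 °C below Tm, going lower if needed to stay under that onset. For two-state unfolding, the unfolded fraction is 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]), using kelvin and R = 8.314 J/mol/K. With an illustrative unfolding enthalpy ΔH of 300,000 J/mol, a 5 °C margin leaves about 13% unfolded, while 10 °C leaves about 2%.

5. Assay activity on days 0, 1, 3 and 7 beside a reference stored at −70 °C. Loss in the first few days suggests excessive heat. Retained activity cannot prove that the enzyme stayed folded, because it may refold before the assay.

6. Do not judge folding by aggregation. Function can be lost weeks before aggregates become detectable.

7. Repeat the scan whenever the protein, detergent or detergent concentration changes, since the shift does not transfer. Omit the margin only when denaturation is the aim.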